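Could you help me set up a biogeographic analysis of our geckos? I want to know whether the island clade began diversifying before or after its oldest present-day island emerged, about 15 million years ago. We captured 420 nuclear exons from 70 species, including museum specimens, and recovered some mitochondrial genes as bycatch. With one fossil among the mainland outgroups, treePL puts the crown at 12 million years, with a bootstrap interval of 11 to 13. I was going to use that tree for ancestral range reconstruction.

First find out whether the crown stays younger than the island when you process the sequences differently. An increase of just a quarter would erase your gap, and processing alone can cause larger shifts.

Your date is roughly the fossil node's age × (island crown depth / fossil node depth), measuring depths in substitutions per site. Alignment of distant outgroups and inclusion of sparse museum samples can change that fraction while preserving relationships. Your bootstraps all inherit one set of those choices.

1. Keep your present pipeline as a baseline, and realign the same exons and specimens with a codon-aware program such as MACSE.
2. Filter each alignment to specimens with at least 15%, 50% and 80% of loci, adjusting the cutoffs to your recovery. Always retain those defining the island crown and fossil node.
3. For all six matrices, estimate fresh branch lengths, cross-validate smoothing and date bootstrap trees. Leave the calibration alone at this stage.
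4. Date the mitochondrial genes separately, with caution if recovery is patchy.
5. Wherever intervals are disjoint, compare the depth fractions and look at outgroup alignments and unusually long tips. Alter one processing choice at a time, and repeat on shared specimens to distinguish sampling effects.
6. Choose a preferred version by data quality, regardless of which history it supports. Try other calibration ages and clock models on it and on the oldest and youngest versions.
7. Tabulate every age and interval. Present the defensible spread as a sensitivity range, without calling it a 95% interval.

Then reconstruct ancestral ranges on the preferred, oldest and youngest trees. If all defensible intervals postdate emergence, your timing conclusion survives these checks. If they straddle it, report the order as unresolved. Evidence about such shifts is limited, so no correction factor can substitute for running your own geckos.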